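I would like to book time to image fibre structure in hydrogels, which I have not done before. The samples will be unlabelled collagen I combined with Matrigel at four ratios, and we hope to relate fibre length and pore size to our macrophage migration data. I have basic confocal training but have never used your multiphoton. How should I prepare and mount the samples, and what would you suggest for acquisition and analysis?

Second harmonic generation (SHG) on the multiphoton should suit these samples, as it shows fibrillar collagen without labelling. Matrigel gives no SHG, so the pores you measure will be gaps between collagen fibres, which may still contain Matrigel. I'd book an assisted half day first and bring your highest and lowest collagen ratios.

1. Cast gels about 0.5 to 1 mm thick in 35 mm dishes with No. 1.5 glass bottoms. Match the lots, pH and gelation temperature of your migration assays, since all affect structure. Include pure collagen and pure Matrigel as controls.

2. Bring them unfixed under PBS, ideally within a day. These dishes generally suit both inverted and dipping objectives, but confirm the fit when booking.

3. Start with a 20x to 40x water objective of NA around 1.0, excitation at 880 nm and a filter centred near 440 nm. Collect forward signal too if available, and ask about circular polarisation, which reduces bias from fibre orientation.

4. Use roughly 0.2 µm pixels and 0.5 to 1 µm steps through 50 µm, starting at least 30 µm from either surface. Set power to avoid saturating the brightest gel, check the faintest, then hold settings constant.

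5. For the full dataset, take five fields per gel from three independent preparations per ratio. Allow about two further half days.

6. Measure fibre length with CT-FIRE, and pore size with Local Thickness in Fiji on the segmented gaps. Use single slices or thin projections for CT-FIRE, and treat lengths as comparative because fibres leave the plane. Average by preparation before comparing with migration.

If adding Matrigel dilutes your collagen, also image collagen diluted equally with buffer to see what dilution alone does. Matrigel-rich blends of dilute collagen can be softer than either pure gel, so check stiffness by rheometry before attributing migration differences to fibre length or pore size.

If the low-collagen gels are too faint, try confocal reflectance at 488 nm, although it misses steeply angled fibres. Spiking in about 5% fluorescent collagen is the better fallback for pore size. Bring a spare of each gel, as the soft ones detach easily in transit.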